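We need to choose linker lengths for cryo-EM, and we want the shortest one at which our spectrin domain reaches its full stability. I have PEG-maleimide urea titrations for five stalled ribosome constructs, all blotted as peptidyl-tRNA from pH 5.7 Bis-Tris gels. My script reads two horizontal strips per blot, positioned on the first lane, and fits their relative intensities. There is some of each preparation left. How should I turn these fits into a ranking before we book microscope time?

Your ranking is only as good as those strips, so check them first. Despite the SDS, peptidyl-tRNA may sink lower on the gel after intermediate urea treatment. If one species slips out of its strip more than the other, the script will distort the midpoint and could select the wrong linker.

Use the leftover material for reagent-free urea series, removing a portion of each incubated sample for RNase A treatment. A sag that disappears on digestion is tRNA-dependent and gives no grounds for rejecting a construct as clipped or unfolded. If it persists, examine digestion efficiency, proteolysis and gel quality. Check all five, as the effect has been characterised in only one protein system.

Then remeasure your existing blots with boxes that track the resolved bands. Refit the labelled fractions below about 3 M urea, where ribosome dissociation is less of a concern, assuming that all constructs share the isolated domain's denaturant dependence, m. Each linker's stability deficit is m × (isolated midpoint − tethered midpoint). Choose the shortest linker whose deficit is zero within a suitably small error.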